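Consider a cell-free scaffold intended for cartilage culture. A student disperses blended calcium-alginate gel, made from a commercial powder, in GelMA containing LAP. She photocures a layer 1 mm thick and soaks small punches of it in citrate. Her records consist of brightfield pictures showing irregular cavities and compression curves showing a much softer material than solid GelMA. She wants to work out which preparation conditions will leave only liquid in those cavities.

A cavity empties through two consecutive events. First, citrate captures calcium and frees the alginate chains. Second, those chains diffuse out. Visible cavities and softness can both appear without the second event finishing.

Diffusion time scales as t ≈ L²/D, where L is the distance to the surface and D is the diffusion coefficient within GelMA. Extra citrate does not shorten the chains, and the network probably makes D very small for long ones. Commercial chains near 170 kDa can thus remain for days. With thickness and matrix fixed, the variable to change is chain length.

It follows that she should degrade the alginate before making particles, aiming near 16 kDa. She should stir it in water at 20 mg/mL, covered, for three days at 80 °C, then dialyze (3.5 kDa cutoff) and freeze-dry. The cured punches then need 55 mM sodium citrate in PBS for 48 hours at 37 °C.

This argument supplies no size threshold, and laboratories report mixed outcomes. She should verify clearance by imaging fluorescein-labeled alginate at the punch center before and after leaching, alongside an undegraded control.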